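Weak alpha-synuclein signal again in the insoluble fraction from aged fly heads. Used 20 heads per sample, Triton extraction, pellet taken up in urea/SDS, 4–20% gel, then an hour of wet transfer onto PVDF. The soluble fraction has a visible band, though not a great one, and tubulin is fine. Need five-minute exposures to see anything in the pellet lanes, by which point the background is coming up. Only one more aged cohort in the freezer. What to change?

My best bet is that alpha-synuclein is washing off the membrane, since your soluble band is weak too. Straight after transfer, fix the PVDF in 0.4% paraformaldehyde in PBS for 30 minutes, rinse, then block. This often improves the signal considerably.

If that isn't enough, consider these in order:

- The protein may be passing through the membrane. Use 0.2 µm PVDF, 20% methanol and no SDS, and transfer cold for 30 to 45 minutes at 100 V.
- The pellet may be too dilute or incompletely dissolved. Sonicate it in just 15 to 20 µL of 8 M urea with 2% SDS and load most of it. Don't boil it, because hot urea modifies proteins.
- The antibody may be weak. If it struggles with a few nanograms of recombinant protein after fixation, try Syn-1 or MJFR1 and a more sensitive substrate.

Leave the aged cohort frozen while you test this on leftover soluble extract or young flies. Run duplicate dilution series with a second membrane behind the first, then fix the backing membrane and half of the front one. A stronger fixed half indicates washout, while signal on the backing membrane indicates overtransfer.

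When you extract the last cohort, save some unfractionated homogenate and spin at 100,000 g if possible to catch small aggregates. If only the pellet stays faint, there may simply be little insoluble synuclein.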